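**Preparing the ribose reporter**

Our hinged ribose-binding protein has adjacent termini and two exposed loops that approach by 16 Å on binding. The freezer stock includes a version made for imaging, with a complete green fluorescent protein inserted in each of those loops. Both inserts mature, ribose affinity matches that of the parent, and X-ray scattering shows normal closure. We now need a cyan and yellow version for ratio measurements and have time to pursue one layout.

1. Use the two loops. Choosing sites by movement is risky when their tolerance of whole proteins is unknown or inferred from small dyes, and terminal fusions are then the better first screen. Here, the protein already binds and closes with both bulky inserts in place, so that concern has been answered directly.

2. Replace one green insert with the cyan donor and the other with the yellow acceptor. Keep the existing junctions and linkers, because these colour variants have essentially the same size and fold as the inserts that work.

3. Excite the donor and record full emission spectra with no ribose and with saturating ribose. Look for reproducible, opposite changes in the two peaks, since a brightness change alone does not demonstrate FRET. Either direction is usable.

4. Confirm that donor lifetime changes reversibly, using E = 1 − τ(sensor)/τ(donor alone). This checks energy transfer independently of the intensity ratio.

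5. Titrate with ribose, likely competitors and mixtures, then calibrate under the intended assay conditions so that ratios can be read as concentrations.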